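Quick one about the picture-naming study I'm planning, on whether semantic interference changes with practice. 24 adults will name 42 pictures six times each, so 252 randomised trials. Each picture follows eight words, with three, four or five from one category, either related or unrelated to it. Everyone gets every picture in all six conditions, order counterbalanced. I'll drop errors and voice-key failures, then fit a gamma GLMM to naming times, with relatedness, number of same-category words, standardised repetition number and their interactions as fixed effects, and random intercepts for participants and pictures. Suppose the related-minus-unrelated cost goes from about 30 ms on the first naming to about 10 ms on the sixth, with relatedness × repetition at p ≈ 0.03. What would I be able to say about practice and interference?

Your counterbalancing protects the relatedness comparison, but consider what else rises with repetition number. First namings cluster early in the session and sixth namings late. By then, people have practised that picture, but have also read roughly 2,000 words, revisited the categories, and had time to tire or learn that the words don't help. If they attend less to the words, interference will shrink without name retrieval becoming any more resistant to competition. That could plausibly account for the whole 20 ms, and your model would credit it to repetition.

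General speeding is a smaller worry. If naming fell from, say, 900 to 700 ms, a proportional 30 ms cost would still be about 23 ms, well above 10.

The random intercepts matter more, because they assume everyone and every picture shares the same decline. Your p value implies a standard error of roughly 9 ms on the change, and an increase of only about 11% would take it past 0.05. A standard deviation of roughly 20 ms in participants' declines would about do that, so fit participant and picture slopes for relatedness, repetition and their interaction, as far as the data support them.

If the interaction survives, you can say that interference fell by about 20 ms over a session of repeated naming, but not that practising the pictures caused it. Adding trial position and its interaction with relatedness is worthwhile, though they will be too collinear with repetition to settle much. Since you're still planning, introduce fresh, counterbalanced pictures throughout the session. If late first namings still cost about 30 ms while sixth namings cost 10, you have evidence for picture-specific practice.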